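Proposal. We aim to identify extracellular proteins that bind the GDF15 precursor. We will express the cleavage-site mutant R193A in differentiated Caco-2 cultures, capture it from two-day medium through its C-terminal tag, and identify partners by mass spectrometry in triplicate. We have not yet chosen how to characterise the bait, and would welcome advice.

Review. The bait's identity rests on a blockade being complete. A block that is thorough in one context may be partial in another, and a sensitive readout will pick up the remainder. The inhibitor LDN-193189 abolishes SMAD1/5 signalling triggered by BMP but only reduces that triggered by TGF-β, possibly because a second receptor contributes.

Here the remainder would be cleaved GDF15. It keeps the tag, so the beads would capture it, and its partners would be listed as precursor binders.

That is a real prospect. Although R193A resists processing in SW480, it yields mature-sized protein in Caco-2. A second convertase motif at residues 209–212 may be responsible, though this is untested.

Please scan the full precursor for such motifs. Then blot medium from empty vector, wild type and mutant in both lines under reducing conditions, comparing the 35–40 and 12–15 kDa bands. Lysates won't serve, because even wild type is almost all precursor there. If the small band is appreciable in Caco-2, produce the bait in SW480, or try a double mutant and confirm that it is secreted and stays intact.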